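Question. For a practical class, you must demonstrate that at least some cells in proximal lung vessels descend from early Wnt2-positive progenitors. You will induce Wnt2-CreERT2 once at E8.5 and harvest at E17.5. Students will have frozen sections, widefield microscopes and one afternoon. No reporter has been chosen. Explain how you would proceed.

Model answer. A transient treatment will miss some of its targets, and missed cells make a contribution appear too small. In electroporated mast cells, for instance, those lacking the plasmid keep secreting and dilute its apparent effect. The shortfall is real here too: mTmG often labels under a tenth as many cells as the dimmer Rosa26 reporter R26R-EYFP, and can leave capillary descendants undetected. A claim of absence would call for comparing the two.

This claim, however, is only that some proximal vessel cells are descendants. Unlabeled cells cannot cancel labeled ones, and mTmG does mark these vessels under this regimen.

I would therefore use the customary bright reporter, mTmG, which students can see without antibody staining. I would section through the proximal vessels, supply the routine tamoxifen-free control, and have the class identify green cells in the vessel walls.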